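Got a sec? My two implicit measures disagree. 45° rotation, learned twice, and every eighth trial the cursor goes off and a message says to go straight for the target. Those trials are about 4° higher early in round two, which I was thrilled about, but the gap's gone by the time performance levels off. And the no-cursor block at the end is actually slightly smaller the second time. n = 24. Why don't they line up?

Most likely, some aiming leaks into your probes, so I wouldn't call the early 4° implicit savings yet. Early in round two, people recall their strategy and aim far off target, and a sudden message doesn't always make them drop it. If they aim 20° further than in round one, carrying over a fifth of that would produce your whole effect. The gap then closes as aiming evens out between rounds.

Leakage is hard to measure directly, but check whether the probe gap rises and falls with the gap on ordinary trials. Plot individual probe trials and compare medians with means. A few huge values would point to lapses, while a correlation with reach angle on the preceding trials would suggest partial carryover.

Next comes incomplete washout, which gives a head start that vanishes at plateau. Check the last washout trials, ideally ones without a cursor, and rebaseline each round to its own starting level. If the gap is already there before the rotation returns, that's your answer. It's also worth comparing the pause before probes, since adaptation partly decays over tens of seconds, and people who read the message faster in round two would lose less.

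The final block needs no repeated switching, so it's cleaner, but it only measures where adaptation ends up, minus some decay. For a fair endpoint comparison, set the last few probes against just its first cycle, and test the round by measure interaction directly. With 24 people, that small drop may be noise. It could also come from washout, since normal feedback dampens later adaptation. Before attributing it to prior learning, add a first-exposure control group with matched normal-feedback practice.

Next time, replace the probes with an aim report before every reach in both rounds, and subtract aim from hand angle. Cleaner still is two rounds of error-clamped feedback that people are told to ignore, which holds the error constant and removes the reason to aim. Wash out by reversing the clamp until the hand is back near the target, then giving normal feedback. Either way, keep the final no-cursor blocks and match the pauses before them. If the 4° survives, faster implicit relearning becomes a real possibility.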